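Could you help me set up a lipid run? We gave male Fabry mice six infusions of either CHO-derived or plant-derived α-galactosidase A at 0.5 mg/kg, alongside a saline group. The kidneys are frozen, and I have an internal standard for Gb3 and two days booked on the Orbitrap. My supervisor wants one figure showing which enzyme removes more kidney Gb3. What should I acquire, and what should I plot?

Split the Gb3 by hydroxylation, and plot the non-hydroxylated sum as your main comparison. Kidney species with one or two extra ceramide hydroxyls hardly respond to infused enzyme. Expect roughly half the untreated total to persist, which makes unequal enzymes look alike.

Acquire positive-ion scans over m/z 750–1600 and extract protonated ions at 2 ppm. Cover C16 to C26 acyl chains, including unsaturated forms. Ordinary d18:1/16:0 Gb3, neutral mass 1023.67, counts as non-hydroxylated, and each extra hydroxyl adds 15.9949 Da. Settle the species list and classes on pooled saline and treated extracts before looking at group differences.

Quantify against your standard, divide by protein, and make three class sums per mouse. Give the plant-to-CHO ratio of geometric means for the non-hydroxylated class, with its confidence interval. In a second panel, show 100 × treated/saline for each class and the total, since hydroxylated Gb3 is still stored substrate.

The supporting evidence is limited, so use that panel to confirm that the hydroxylated classes stayed near saline in your mice.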